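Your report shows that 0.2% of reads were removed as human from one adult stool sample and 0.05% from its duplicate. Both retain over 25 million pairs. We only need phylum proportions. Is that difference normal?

Yes, that is normal. Human reads usually make up less than 1% of healthy adult stool data, and both values are comfortably within that range. Shed human cells and mucus are unevenly distributed through stool, so separate aliquots can easily differ fourfold at such low levels.

The gap is only 0.15 percentage points, and those reads are removed before profiling, so it will have no meaningful effect on your results. With over 25 million pairs each, you also have far more depth than phylum proportions require.

You can go ahead with both files. Compare their phylum profiles as your measure of repeatability, then average them or keep one, so that the sample counts only once in any statistics.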